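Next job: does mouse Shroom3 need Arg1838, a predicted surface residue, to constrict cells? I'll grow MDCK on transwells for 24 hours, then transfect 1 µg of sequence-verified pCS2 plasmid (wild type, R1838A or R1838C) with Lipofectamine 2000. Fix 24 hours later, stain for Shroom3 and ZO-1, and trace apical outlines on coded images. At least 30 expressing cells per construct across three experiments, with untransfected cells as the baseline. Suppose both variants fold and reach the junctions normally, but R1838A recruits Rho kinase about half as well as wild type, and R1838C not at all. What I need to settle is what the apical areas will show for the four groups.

The obvious reading is that apical area will follow Rho kinase recruitment. Shroom3 brings the kinase to the apical junctions, where it activates myosin II and tightens the ring outlined by ZO-1. Wild-type cells should therefore be much smaller at the apex than untransfected cells, R1838C cells should resemble untransfected cells, and R1838A cells should fall between them. Since both variants fold and localise normally, any defect can be assigned to recruitment.

What could undo this is saturation. Transient pCS2 expression is strong, and a cell can only constrict so far. If half the normal recruitment already gave maximal contraction, R1838A would look like wild type. That would have to be true of most scored cells, however, and lipofection produces a wide range of expression. The brightest R1838A cells may reach the limit, but dim and moderate ones should still show the deficit, as they pull against neighbours that resist them. Tracing cells across the range of Shroom3 staining will capture this. Saturation also cannot rescue R1838C, because more of a protein that recruits no kinase still recruits none.

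Cell-to-cell variation in area will be considerable, but about 30 cells per construct, traced blind across three experiments, should readily separate strong constriction from none. The smaller gap between R1838A and wild type will be less sharply measured, and half the recruitment need not put its mean exactly midway.

The straightforward ordering is the one I expect to hold. Wild type will have the smallest apical areas, R1838A will show partial constriction with some overlap with wild type, and R1838C will be about the same as untransfected cells. Arg1838 is thus needed for full constriction, with alanine partly tolerated and cysteine abolishing the activity.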